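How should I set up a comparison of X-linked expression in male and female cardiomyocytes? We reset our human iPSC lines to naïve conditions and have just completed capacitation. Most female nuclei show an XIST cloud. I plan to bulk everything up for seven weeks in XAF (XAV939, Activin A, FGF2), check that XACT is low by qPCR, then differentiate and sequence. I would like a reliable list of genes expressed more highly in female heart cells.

Change the expansion medium to E8 for all your lines before you worry about sequencing. Seven weeks in XAF may leave the female cells with no XIST, despite the continued Wnt inhibition. Genes that reactivate as the inactive X erodes would then enter your list as apparent sex differences. In E8, XIST tends to hold over that period, although prolonged culture erodes it too.

Freeze vials now, and save RNA and coverslips. Follow XIST by qPCR every few passages. Today, at about three weeks and before differentiation, combine XIST/XACT RNA-FISH with H3K27me3 staining. Call a nucleus eroded when both the XIST cloud and the H3K27me3 domain are gone and XACT is biallelic. Differentiate as soon as you can, and thaw afresh if erosion keeps climbing.

Drop the XACT qPCR criterion. Bulk XACT can fall during erosion, and a newly inactive X can still express it.

Support for the medium choice is limited to one line, so monitor each of yours. Check your candidate genes by single-cell allelic expression, without assuming random inactivation.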